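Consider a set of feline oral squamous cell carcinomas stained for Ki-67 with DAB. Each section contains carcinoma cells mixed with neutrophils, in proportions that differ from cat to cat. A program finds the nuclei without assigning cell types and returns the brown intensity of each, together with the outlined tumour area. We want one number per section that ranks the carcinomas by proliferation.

Let area A contain T tumour cells, with fraction p labelled, and G neutrophils, with fraction q nonspecifically brown. The positive fraction is (pT + qG)/(T + G), which exceeds p whenever q exceeds p. Positive density, (pT + qG)/A, also retains the false counts.

Nonspecific staining is usually faint, so choose a darker cutoff that rejects recognisable neutrophils. If fractions s and r of brown tumour cells and brown neutrophils pass, strong density is (spT + rqG)/A, approaching spT/A as r shrinks. Report this per mm². It sacrifices paler proliferating cells, and confirming tumour specificity requires double labelling.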